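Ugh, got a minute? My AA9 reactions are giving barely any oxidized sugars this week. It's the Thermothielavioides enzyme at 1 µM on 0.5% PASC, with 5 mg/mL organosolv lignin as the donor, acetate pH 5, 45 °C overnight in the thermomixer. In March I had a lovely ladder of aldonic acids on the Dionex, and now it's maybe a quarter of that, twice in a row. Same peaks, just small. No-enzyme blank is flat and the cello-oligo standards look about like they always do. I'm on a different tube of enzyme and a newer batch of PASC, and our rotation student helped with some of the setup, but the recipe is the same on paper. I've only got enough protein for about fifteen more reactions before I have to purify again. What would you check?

I'd suspect the new enzyme tube first, then the PASC, then the setup. Normal standards largely clear the Dionex.

- The tube may hold less active enzyme. Spin it, check the A280, and find out whether it was copper loaded or repeatedly thawed. If copper is in doubt, give a small portion equimolar CuSO4 for 30 minutes on ice. Avoid excess, since free copper drives side reactions.
- The PASC may be too dilute, still acidic or poorly swollen. Dry a known volume to check the solids, and measure the pH of a complete mix without enzyme. Rewash it if it's acidic, and remake it if it's gritty and settles like Avicel.
- The lignin or mixing may have changed. Have the student walk you through the setup, including the dilutions and whether the lignin was washed or sat warm with the PASC for a day before the enzyme went in. Either may lower the yield, though not in every system. Lignin settles quickly, so weigh it dry into each tube, and match March's shaking speed and headspace.

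Do those checks first, since they cost almost no protein. Then set up these five overnight reactions yourself, adding lignin, PASC and enzyme together, at half volume if your injections allow:

- Run the current recipe unchanged. Recovery points to the setup. If the student washed or held the lignin, check that with an extra tube made their way.
- Use the copper treated enzyme. Recovery means it was underloaded.
- Use the March PASC or a labmate's proven batch. Recovery implicates the new PASC.
- Replace the lignin with fresh 1 mM ascorbate. A strong ladder suggests the enzyme and PASC work and the lignin is limiting.
- Use ascorbate with the proven PASC. If even this is weak, the enzyme is the likely problem.

If any March enzyme survives, add a sixth reaction with it, as that's the most direct comparison. Stop them all the same way and compare summed aldonic acid areas.

If nothing rescues the activity, purify again rather than spending the rest on troubleshooting. Load the new prep with a threefold excess of copper, desalt it and freeze it in single-use aliquots, keeping a few as references for future PASC batches.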